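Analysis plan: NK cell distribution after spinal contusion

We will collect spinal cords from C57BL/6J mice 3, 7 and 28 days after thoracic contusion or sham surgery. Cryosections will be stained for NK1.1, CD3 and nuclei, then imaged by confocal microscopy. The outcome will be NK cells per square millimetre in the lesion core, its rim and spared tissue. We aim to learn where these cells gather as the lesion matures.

The lesion will be crowded with microglia and macrophages, which an NK1.1+CD3− scoring rule does nothing to exclude. In another setting, symptomatic SOD1-G93A cord, flow cytometry with at least one panel shows NK1.1 staining on microglia and other myeloid cells more often than in wildtype. Laboratories differ on that result, and whether it extends to contused tissue in sections is something we must test.

We will add Iba1 to identify microglia and macrophages, and NKp46 to confirm NK cells. CD11b will not serve as the exclusion marker, as it also labels mature NK cells. Sections with the NK1.1 antibody omitted or replaced by a matched isotype will show background in each region, and spleen will provide the positive control.

At every time point, including shams, a blinded scorer will follow each NK1.1+CD3− cell through the z-stack and record whether Iba1 belongs to that cell or a neighbour. This will show how much of the simple count is myeloid. The density maps will include only nucleated NK1.1+NKp46+ cells lacking both CD3 and Iba1.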